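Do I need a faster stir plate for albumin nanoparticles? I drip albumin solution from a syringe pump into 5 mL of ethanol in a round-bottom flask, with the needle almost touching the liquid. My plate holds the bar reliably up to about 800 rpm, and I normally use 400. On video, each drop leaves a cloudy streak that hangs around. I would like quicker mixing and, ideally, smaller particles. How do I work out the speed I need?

Try lifting the needle before you buy anything. With moderate or brisk stirring, a fall of around 3.5 cm can make mixing five to eight times quicker. Going from 400 to 800 rpm might give you three to five times. A calculation from rpm alone misses this, probably because it ignores whether the drop gets down into the flow. Near 200 rpm, lifting may not help at all, so test the two settings jointly.

1. Set up nine conditions: 0, 1.75 and 3.5 cm, each at 200, 400 and 800 rpm. Measure from the liquid surface and clamp the needle.
2. Stand the flask in a flat-sided water bath to cut reflections, and light it from behind.
3. Put methyl red and thymol blue in your solvent and acidify it. Add a single drop carrying an equivalent amount of base, recording at 240 frames per second. Do this at least four times per condition.
4. Pick one fixed image region and compute the standard deviation of normalised green intensity for every frame. Average the last ten frames for the fully mixed value, and time the 95% approach to it.
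5. Look at the spread between repeats. It can run to seconds, in which case a two-second lead tells you little.
6. Make real particles at the promising settings and measure size, polydispersity and yield. A raised feed may shrink the particles, but hard stirring can cost much of the yield, so a middle setting may win.
7. Throughout, keep the needle wall shear rate, 32Q/(πd³), constant, where Q is flow rate and d is bore diameter. Sensitive proteins can start assembling inside the needle.

The factors I quoted rest on single drops of a surrogate liquid in one geometry. Check again under your sustained feed, and whenever you change flask or solvent, go higher, or pump fast enough to form a jet.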